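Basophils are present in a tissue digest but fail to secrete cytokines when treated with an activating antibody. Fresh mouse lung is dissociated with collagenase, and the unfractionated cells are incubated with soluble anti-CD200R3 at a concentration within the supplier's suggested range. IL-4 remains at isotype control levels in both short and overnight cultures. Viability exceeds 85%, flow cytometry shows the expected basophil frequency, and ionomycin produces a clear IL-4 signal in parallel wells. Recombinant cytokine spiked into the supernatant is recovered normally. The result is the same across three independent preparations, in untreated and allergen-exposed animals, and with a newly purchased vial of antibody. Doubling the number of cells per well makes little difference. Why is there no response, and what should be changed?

Most likely it's the trigger. Soluble anti-CD200R3, at least clone Ba13, can fail in lung digests whose basophils respond through FcεRIα. Ionomycin bypasses the receptor, so it only establishes that the cells can secrete.

Switch to anti-FcεRIα, clone MAR-1, at 1 µg/mL with a million cells per well. It needs no priming, even in naive mice. Collect at three hours, when background is lower. Results vary between labs, so first compare both antibodies with their isotype controls. Anti-IgE at about 1 µg/mL is another receptor-mediated control or trigger.

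Why anti-CD200R3 fails is unclear. If you need that receptor, test three possibilities together:

- For weak crosslinking, coat wells overnight at 4°C with 5 to 10 µg/mL antibody, or add an anti-rat secondary. Confirm that your clone is an agonist.
- This pathway may need priming, so add 10 ng/mL IL-3, with an IL-3-only control.
- Digestion may damage the receptor. Compare CD200R3 staining and responses in splenocytes with and without collagenase. If they drop, shorten digestion or use a purer enzyme.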